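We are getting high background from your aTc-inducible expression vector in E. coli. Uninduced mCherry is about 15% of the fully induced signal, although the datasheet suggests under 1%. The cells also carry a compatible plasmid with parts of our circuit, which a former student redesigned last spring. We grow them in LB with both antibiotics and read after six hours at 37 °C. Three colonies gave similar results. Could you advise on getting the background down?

The likeliest cause is that your second plasmid carries tetO sites, which soak up TetR and leave too little to repress mCherry. Please have the whole plasmid sequenced, as its map may predate the redesign, and look for tet promoters, operator arrays or a higher-copy origin. Bare, spaced tetO sites tend to soak up more TetR than those inside intact promoters, so replacing promoters with bare sites could have raised the background even at the same operator count.

The quickest test is to compare our vector alone, with the circuit plasmid, and with its empty backbone, all in the same host, with and without aTc. Subtract the signal from cells lacking mCherry before calculating the percentage.

If only the circuit plasmid raises the background, remove any unnecessary tetO sites. If you need them, use a lower-copy compatible origin or add a constitutive tetR cassette to that plasmid, so that repressor supply tracks operator number. Repeat your aTc titration afterwards, as the required dose may rise.

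If our vector also leaks alone, try a defined medium and fresh antibiotics. Should either antibiotic be tetracycline, change that marker, because it induces the system. Also confirm that tetR is present and intact, whether supplied by the vector or host, and try fresh aTc at 100 to 200 ng/mL, since weak induction inflates the percentage.

If the background persists, retransform from the original vector stock and send us the plasmid sequences, host strain and raw readings.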